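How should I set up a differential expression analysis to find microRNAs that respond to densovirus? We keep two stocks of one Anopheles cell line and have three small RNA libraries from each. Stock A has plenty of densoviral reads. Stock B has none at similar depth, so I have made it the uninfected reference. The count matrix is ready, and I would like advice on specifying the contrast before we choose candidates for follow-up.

Your contrast depends on B being uninfected, and you need PCR or RT-PCR on B to establish that. A mosquito stock can carry densovirus persistently while yielding essentially no viral small RNAs, even though a sister stock yields many. You could be comparing two infected cultures. Matching depth does not help if B never makes those RNAs. How often this happens is unknown, so settle it for your own cells before fitting anything.

1. Take material from both stocks, ideally from the passages you sequenced. The reads in A are a reason to suspect B too.
2. Make random-primed cDNA from total RNA. Amplify two viral regions and a host ribosomal protein gene, including positive, water and no-reverse-transcriptase controls.
3. Run untreated, DNase-treated and RNase-treated aliquots, since densoviral DNA can get into RNA preparations. A product that survives DNase and needs reverse transcriptase indicates transcripts. One that survives RNase indicates DNA, which you can check by PCR on a DNA extract.
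4. Plot A's viral reads by position and strand, with 18–23 nt and 24–32 nt reads apart. A 21-nt peak on both strands suggests processed double-stranded viral RNA. Antisense piRNAs from one patch may come from an integrated fragment, so A's label needs checking as well.
5. Make sure the two amplicons agree. If integration looks possible, amplify outside that patch.
6. Give your sample sheet separate columns for infection and small RNA response. B stays "undetermined; no viral small RNAs detected" until a controlled negative test makes it "virus not detected" or a confirmed positive makes it infected.

If both stocks are infected, these libraries contain no infected versus uninfected contrast. If only A is, you can use B as the reference, remembering that other differences between the stocks are confounded with infection.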